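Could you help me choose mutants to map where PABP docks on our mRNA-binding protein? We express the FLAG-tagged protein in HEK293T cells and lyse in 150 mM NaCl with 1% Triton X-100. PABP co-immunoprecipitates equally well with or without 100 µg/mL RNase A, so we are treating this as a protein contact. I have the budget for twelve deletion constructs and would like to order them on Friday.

Hold the order, because your deletions might only map RNA binding. Compact messenger ribonucleoprotein particles can shield bridging RNA at 150 mM NaCl, even from that much enzyme.

Repeat the digestion at 150, 450 and 600 mM NaCl, each with a no-RNase control. At each concentration, divide PABP/bait with RNase by PABP/bait without it. A ratio that falls at high salt indicates a protected RNA bridge, whereas loss from salt alone is uninformative. Order the mutants if binding persists throughout and also survives RNase I, since RNase A cuts poly(A) poorly.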